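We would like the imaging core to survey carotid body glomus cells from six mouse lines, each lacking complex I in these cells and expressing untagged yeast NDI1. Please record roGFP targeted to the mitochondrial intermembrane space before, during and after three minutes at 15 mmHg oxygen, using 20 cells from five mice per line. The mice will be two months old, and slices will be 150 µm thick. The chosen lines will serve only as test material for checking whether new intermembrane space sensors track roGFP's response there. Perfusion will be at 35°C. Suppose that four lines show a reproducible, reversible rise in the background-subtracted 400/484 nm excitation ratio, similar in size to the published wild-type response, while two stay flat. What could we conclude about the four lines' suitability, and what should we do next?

We need these lines to supply a dependable roGFP response against which another sensor can be compared, so let's ask what could undermine that.

NDI1 oxidizes NADH without pumping protons, and its expression level could change how reduced the quinone pool becomes. Since roGFP reflects the balance between thiol oxidation and reduction, a normal-sized rise might have a different origin from the wild-type one. That would matter if we were claiming restored oxygen sensing, but we only need both sensors to experience the same event. Likewise, the flat lines could have too little NDI1, too much, or an already oxidized probe, and we needn't settle that to use the others.

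Could the rise be optical? NDI1 is untagged, so there is no second fluorescent protein to interfere. Hypoxia can shift pH, but the roGFP ratio is fairly insensitive to that. Ratioing largely cancels changes in probe amount and cell volume, while bleaching or slice deterioration would not reverse on reoxygenation.

Cellular autofluorescence is harder to dismiss. Hypoxia reduces flavins, dimming their emission under 484 nm excitation, and raises NADH, which may contribute weakly near 400 nm. Both would reversibly increase our ratio, and subtracting a cell-free background would remove neither. Bright roGFP would swamp these changes, but we haven't been given its brightness, so this remains a risk. It matters because a good new sensor could then appear to fail against a false reference.

We can therefore regard the four lines as suitable test material, without concluding that their oxygen sensing is normal. We should proceed to the sensor comparisons and set the two flat lines aside. As our one precaution, we should record sensor-free glomus cells from those lines at identical settings in the first session. We can be fairly confident that their signal will be small and the roGFP response will hold up.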